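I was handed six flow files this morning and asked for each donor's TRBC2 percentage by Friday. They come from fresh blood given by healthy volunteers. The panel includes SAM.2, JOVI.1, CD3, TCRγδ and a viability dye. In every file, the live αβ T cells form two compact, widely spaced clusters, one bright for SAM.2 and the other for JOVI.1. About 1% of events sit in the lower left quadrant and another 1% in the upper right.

The usual approach is to count TRBC2-positive events directly, which reads low when a weak stain leaves real positives among the negatives. SAM.2 can do that, sometimes losing a third or so under indirect staining, and rescaling to the single positives does not cure it. Its performance is mixed across laboratories, so I should judge it from these files.

Missed cells would collect in the double-negative quadrant. Mine holds about 1%, which is normal for good staining, and both clusters stand well clear of it in all six donors. There is no hidden population to recover. The TRBC1 co-stain already provides the validation I would want, particularly if these had been patient samples.

I will therefore count as usual. I will keep the live, single CD3+TCRγδ− lymphocyte gate, put the TRBC2 boundary in the gap, and report 100 × TRBC2+ cells / all αβ T cells. I have no reason to order another clone or substitute an estimate from TRBC1-negative cells. The direct percentages can go out with their plots.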